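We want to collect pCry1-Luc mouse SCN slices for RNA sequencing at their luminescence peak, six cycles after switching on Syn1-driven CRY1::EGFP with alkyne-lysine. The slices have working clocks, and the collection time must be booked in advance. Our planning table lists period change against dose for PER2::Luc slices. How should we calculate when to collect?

Each cycle adds the period change Δτ, so after N cycles:

delay ≈ N × Δτ.

Any error in Δτ is therefore multiplied by N. Your table describes PER2::Luc, but pCry1-Luc lengthens by up to about an hour more, even at a dose that leaves PER2::Luc unchanged. After six cycles, you could collect six hours early.

First pilot both lines together with one virus batch at vehicle, 1 mM and 10 mM, measuring period change and, at a fixed time after induction, CRY1::EGFP signal. Book the collection using the pCry1-Luc value of Δτ.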